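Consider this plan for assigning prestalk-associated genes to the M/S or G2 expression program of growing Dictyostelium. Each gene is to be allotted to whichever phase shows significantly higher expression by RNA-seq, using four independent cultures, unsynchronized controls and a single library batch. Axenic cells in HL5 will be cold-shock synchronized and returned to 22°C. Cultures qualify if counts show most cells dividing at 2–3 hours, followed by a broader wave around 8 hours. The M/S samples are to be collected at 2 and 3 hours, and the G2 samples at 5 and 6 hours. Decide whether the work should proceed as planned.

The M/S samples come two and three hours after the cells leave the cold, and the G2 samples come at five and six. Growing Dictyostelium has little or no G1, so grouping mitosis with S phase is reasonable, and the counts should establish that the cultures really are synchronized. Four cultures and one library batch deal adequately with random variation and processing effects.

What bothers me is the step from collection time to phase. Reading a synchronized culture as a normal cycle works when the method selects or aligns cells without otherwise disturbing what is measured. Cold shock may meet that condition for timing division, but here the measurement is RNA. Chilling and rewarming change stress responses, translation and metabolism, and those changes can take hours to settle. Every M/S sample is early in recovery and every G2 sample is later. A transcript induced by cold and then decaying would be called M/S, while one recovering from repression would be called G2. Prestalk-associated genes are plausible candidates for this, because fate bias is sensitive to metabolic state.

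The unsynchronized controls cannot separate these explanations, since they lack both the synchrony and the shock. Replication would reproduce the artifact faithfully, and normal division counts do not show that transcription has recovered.

Nor do counts show when a phase's RNA is made. Transcripts needed for division may peak before cell number rises, so samples at two and three hours could be too late, while those at five and six could catch preparation for the next wave. That puts both labels in doubt, but logic cannot supply the length of the lead.

As an empirical matter, G2 growth transcripts can already be peaking three hours after release, while the M/S transcripts of unperturbed cells peak at about five to seven hours and fall by eight. The evidence for these timings is thin, but if they hold here, the plan would reverse the assignments.

I would not proceed with these labels. Collect RNA hourly from release to ten hours, provisionally taking five to seven hours as M/S and three hours as G2, and leave the first two hours out of the contrast. Before assigning any prestalk gene, settle the windows by checking when phase markers derived independently from unsynchronized single cells peak in this series.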